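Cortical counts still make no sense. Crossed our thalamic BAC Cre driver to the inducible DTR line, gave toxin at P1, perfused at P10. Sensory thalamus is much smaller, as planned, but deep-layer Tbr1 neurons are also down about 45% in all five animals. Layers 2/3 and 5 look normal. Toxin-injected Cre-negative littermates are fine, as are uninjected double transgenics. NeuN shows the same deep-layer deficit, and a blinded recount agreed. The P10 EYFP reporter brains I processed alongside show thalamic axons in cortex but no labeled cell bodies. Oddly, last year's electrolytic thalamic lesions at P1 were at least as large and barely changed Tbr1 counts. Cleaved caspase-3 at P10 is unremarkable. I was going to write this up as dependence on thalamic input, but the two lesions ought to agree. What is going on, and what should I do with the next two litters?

Your toxin is probably killing layer 6 neurons directly. Thalamic drivers can label them weakly at birth, as Slc6a4-Cre (208Ito) does, with EYFP disappearing within a week although recombination is permanent. Little receptor is needed for killing. That fits the electrolytic result, and neither control excludes it. By P10, the caspase signal could be gone.

Examine uninjected P1 pups for DTR (HB-EGF staining or in situ) in Tbr1 cells, plus P1 EYFP brains if available, with thalamus as your positive control. Even faint labeling counts. Inject the rest of both litters and spread collections daily through P9 for cleaved caspase-3, Iba1 and Tbr1. If pups are scarce, prioritize P6 and P7, since even direct killing may peak five to six days after toxin.

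If cortex is unlabeled at P1, dependence becomes more plausible, so compare which nuclei each lesion removed. Otherwise, switch to another driver or thalamic injection of Cre-dependent DTA virus, which also tests whether lost input contributes. Hold the write-up until then.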